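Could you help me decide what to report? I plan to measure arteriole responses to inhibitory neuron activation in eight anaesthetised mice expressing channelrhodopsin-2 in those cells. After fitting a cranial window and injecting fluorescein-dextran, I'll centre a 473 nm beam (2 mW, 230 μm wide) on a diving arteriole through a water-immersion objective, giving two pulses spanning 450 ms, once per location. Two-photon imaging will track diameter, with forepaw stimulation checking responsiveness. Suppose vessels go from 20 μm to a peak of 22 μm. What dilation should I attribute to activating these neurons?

Going from 20 to 22 μm is a 10% increase in diameter, so I want to know whether the light alone could supply much of that. Two milliwatts over a 230 μm spot is about 50 mW/mm², comfortably enough to drive channelrhodopsin near the surface, but the total energy is at most 0.9 mJ. Heat diffuses out of a region that wide in tens of milliseconds, so I estimate tissue warming of roughly a few tenths of a degree, somewhat more in the absorbing blood, and fading quickly. At a rough few percent of diameter per degree, that gives around 1% or less, against the 10% observed. Blue light can relax vessels without any opsin, but that is mainly a concern with stronger or longer exposures, and a single subsecond delivery allows nothing to accumulate.

I also notice that 473 nm excites fluorescein, which could flood the detector, bleach the dye or injure the vessel wall. However, plasma moving at several millimetres per second crosses the illuminated region in roughly a tenth of a second, so the dye is continually replaced, and photochemical vessel injury generally takes much longer illumination. The flash ends at 450 ms, whereas dilation should peak after a second or more. Protecting the detectors and dropping the illuminated frames should leave the peak measurement intact.

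I would report a peak dilation of about 10%, or 2 μm, evoked by optogenetic activation of inhibitory neurons under anaesthesia, with no subtraction for heating. Forepaw stimulation shows only that the vessel can respond, so the same pulses in a few opsin-negative mice would be the direct confirmation, and I expect little or no change in them. The figure is the net response to activating these cells, including any downstream effects on the circuit.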